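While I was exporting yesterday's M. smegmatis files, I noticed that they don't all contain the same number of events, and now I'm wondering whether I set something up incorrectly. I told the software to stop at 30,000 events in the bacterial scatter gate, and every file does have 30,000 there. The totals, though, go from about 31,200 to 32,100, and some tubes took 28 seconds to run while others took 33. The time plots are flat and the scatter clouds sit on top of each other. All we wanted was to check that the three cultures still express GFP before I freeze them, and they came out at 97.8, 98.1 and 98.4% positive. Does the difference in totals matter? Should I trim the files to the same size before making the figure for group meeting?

No, the difference doesn't matter, and you don't need to trim anything. The software stopped at 30,000 events in your bacterial gate, exactly as you asked. The extra 1,200 to 2,100 events are things outside that gate, such as debris, noise and clumps, which vary a little between tubes. The run times just reflect slightly different cell concentrations, and your flat time plots show that acquisition was steady.

Provided GFP is gated within the bacterial population, all three percentages already have the same denominator. For group meeting, overlay the three GFP histograms, label each with its percentage, and put "30,000 gated bacterial events per sample" in the legend. Add a non-fluorescent control trace if you ran one.

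All three cultures are about 98% positive, so go ahead and freeze them.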